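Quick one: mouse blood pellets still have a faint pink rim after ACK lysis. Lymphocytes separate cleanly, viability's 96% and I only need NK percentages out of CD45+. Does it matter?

No, that's fine, so carry on with your staining. A faint pink rim is just a few residual red cells, which is common with mouse blood. They are CD45-negative, so they drop out of your denominator and won't affect the NK percentage. With clean lymphocyte separation and 96% viability, I wouldn't lyse again, since another round costs cells for no real gain.

Gate singlets, live cells and CD45-positive events, then take CD3-negative cells that are NKp46-positive, or NK1.1-positive in a strain that expresses it, such as C57BL/6. Draw the CD45 gate against side scatter so that it includes granulocytes and monocytes, because a tight lymphocyte gate upstream would change what your percentage means. Set the stopping count on live CD45-positive events rather than total events, so leftover red cells don't eat into your numbers. Around 30,000 to 50,000 will usually give you roughly a thousand NK cells or more.

A second lysis is only worthwhile if a future pellet is properly red, or red cells swamp the event rate and blur the lymphocyte population. In that case, give it another one to two minutes in ACK at room temperature, then dilute with plenty of buffer and wash. If you'd like paler pellets next time, use at least ten volumes of ACK per volume of blood and mix straight away, keeping the lysis time the same across samples.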